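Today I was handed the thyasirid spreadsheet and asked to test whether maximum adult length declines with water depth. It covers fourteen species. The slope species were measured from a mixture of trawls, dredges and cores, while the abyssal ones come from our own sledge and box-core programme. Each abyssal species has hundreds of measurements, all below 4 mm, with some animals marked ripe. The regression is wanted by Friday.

I need comparable maxima first, and here the gear changes with depth. If shallow or small samples miss big individuals, that alone could produce a decline. Large counts would just repeat the bias, and "ripe" doesn't tell me that growth has ended.

I'll tabulate each maximum with its gear, penetration, sieved depth and area. Then my priority is finding abyssal trawls that came up heavy with mud. Large shells may look different and sit under other names, so I'll match them by prodissoconch or DNA. I'll also plot proportions against length for signs of continuing change, and compute 3/(cored area) as a rough 95% ceiling on the density of unseen large animals. That ceiling assumes no patchiness and covers only sieved layers.

For Friday, I'll label unchecked values "largest observed, full-grown size unconfirmed," list ripe sizes separately, and fit with and without those species. If no abyssal species remain, I'll say that depth and gear cannot be separated. I won't scale anything upward, because the slim evidence gives no correction factor and these clams could really be small.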